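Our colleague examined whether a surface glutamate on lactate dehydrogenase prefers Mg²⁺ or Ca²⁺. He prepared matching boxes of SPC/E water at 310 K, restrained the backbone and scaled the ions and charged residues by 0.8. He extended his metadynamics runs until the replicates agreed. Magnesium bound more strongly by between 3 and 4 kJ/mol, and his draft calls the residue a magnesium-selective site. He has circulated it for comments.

Numbers like these arise from a contest between a carboxylate and water for the ion, decided by the charges assigned in the model. Scaling those charges stands in for electronic polarization. Calcium seems to keep more of its charge than magnesium among oxygen ligands, so 0.8 can work for Mg²⁺ and still make Ca²⁺ let go too easily. Even plain acetate can then appear to favor magnesium by some 3 kJ/mol. The draft's preference is probably this artifact, which every replicate would share.

The essential revision is to calibrate the ions individually. He should simulate acetate with Mg²⁺ at 0.80 and with Ca²⁺ at 0.85, giving the ligand the same factor as its ion and maintaining neutrality. Because water leaves slowly, the well-tempered bias should cover both the ion–carboxyl carbon distance and hydration. The switching radius should yield six bulk waters for magnesium and seven for calcium.

From the reweighted bound and unbound populations, he should compute ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Vu is the volume accessible to the unbound ion, and log₁₀γ ≈ −0.52z²√I applies to charge z at low ionic strength I. A 0.4 nm cutoff omits solvent-shared pairs that measurements may include, so he should try others too.

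Each factor needs adjusting if acetate falls outside the experimental window, roughly −7 to −3.5 kJ/mol for magnesium or −7 to −2.5 for calcium. The respective ion–oxygen distances should remain close to 0.21 and 0.23 nm.

He can then repeat the enzyme calculation with the accepted factors, including a second restrained conformation, and tabulate its selectivity next to acetate's. The paper should acknowledge that 0.85 lacks validation against protein affinities and that gaps of 1–2 kJ/mol are inconclusive. The word "selective" should stay only if the glutamate clearly exceeds the acetate baseline.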